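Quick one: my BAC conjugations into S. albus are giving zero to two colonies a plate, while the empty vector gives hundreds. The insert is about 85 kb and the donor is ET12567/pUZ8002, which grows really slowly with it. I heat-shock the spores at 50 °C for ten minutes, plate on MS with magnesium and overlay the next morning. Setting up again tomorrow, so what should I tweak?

Change the donor first. Your empty vector shows that the spores and plates are fine, and ET12567 often struggles with large BACs. S. albus J1074 and its derivatives accept methylated DNA, so try a triparental mating with DH10B carrying the BAC and a pUB307 helper strain, if you can start both tonight.

With either donor, I would make these tweaks:

- Start early and harvest at an OD600 of 0.4 to 0.6, however long that takes. For ET12567, drop chloramphenicol from the final culture but keep kanamycin and BAC selection.
- Use five to ten times more donor, about 50 mL, washed gently twice in plain LB, with roughly 10⁸ spores per mating.
- Keep the heat shock, and spread over five to ten well-dried plates, comparing your usual magnesium with 30 to 40 mM.
- Incubate at 30 °C and overlay at 18 to 20 hours to give transfer a little longer.

Save some donor for a restriction digest against the original BAC. If it has rearranged, retransform and avoid unusually large colonies, which may carry deletions.

Keep the colonies you already have, too. Restreak them on selection with nalidixic acid and check both ends and the middle of the insert by PCR, because you may already have the clone you need.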